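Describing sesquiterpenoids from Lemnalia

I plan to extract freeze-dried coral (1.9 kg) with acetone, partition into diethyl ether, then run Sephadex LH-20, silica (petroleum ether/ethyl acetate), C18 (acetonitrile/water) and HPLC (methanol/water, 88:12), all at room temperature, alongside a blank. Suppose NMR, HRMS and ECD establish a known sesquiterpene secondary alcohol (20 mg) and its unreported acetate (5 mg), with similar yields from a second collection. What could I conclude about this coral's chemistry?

Finding an acetate beside its parent alcohol raises the question of whether it formed during isolation. The only plausible acetyl donor here is ethyl acetate, and neither the blank nor a second collection processed identically would expose that reaction. However, 5 mg of ester beside 20 mg of alcohol would require roughly a fifth of the original alcohol to react. Transesterifying a secondary alcohol to that extent normally needs a strong acid, a base, an enzyme or heat. Hours on ordinary silica at room temperature are very unlikely to achieve it, and coral enzymes are left behind before ethyl acetate is introduced. The other solvents will not acetylate it under these conditions, and soft corals commonly make acetylated terpenoids.

You can reasonably conclude that this Lemnalia contains both the known alcohol and its acetate, a new natural product. Their isolated yields are about 11 and 2.6 mg per kg of dry coral, respectively, and both recur across your two collections.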